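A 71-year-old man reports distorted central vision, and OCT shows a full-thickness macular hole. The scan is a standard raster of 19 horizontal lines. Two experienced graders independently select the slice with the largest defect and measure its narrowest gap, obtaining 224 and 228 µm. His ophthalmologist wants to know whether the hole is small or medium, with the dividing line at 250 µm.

Readings like these come from parallel slices that all cross the hole in one direction, although the hole itself is often an oval that can point any way.

Question 1. Does the graders' agreement establish that the hole is small?

It does not. Minimum linear diameter means the narrowest gap in the widest meridian, which is near horizontal only about one time in four. Both graders used slices that probably missed it.

Question 2. How should his hole be measured?

Center about 24 radial sections on it and view them at 1:1 µm. Find the section where the hole is widest, then measure the tightest gap there, parallel to the pigment epithelium and clear of any operculum.

Question 3. What should be reported if he cannot return?

Adding 45 to 50 µm suggests about 275 µm, so report "226 µm on horizontal raster, probably medium." This conversion is thinly supported and can easily miss by 60 µm in one eye. A clinic can test it by scanning eyes both ways and averaging the differences.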